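To learn whether a kinase loosens a protein complex, you might capture one subunit and measure its partner. But the kinase holds only a tiny share of the complexes, and the untouched majority swamps any change. You have to capture the kinase itself.

Plant geneticists meet something similar. A resistance gene can greatly reduce a virus's yellowing of leaves while barely affecting their curling. Curling then dominates an overall disease score, and the protection looks slight. In both cases, whatever stays the same controls the number.

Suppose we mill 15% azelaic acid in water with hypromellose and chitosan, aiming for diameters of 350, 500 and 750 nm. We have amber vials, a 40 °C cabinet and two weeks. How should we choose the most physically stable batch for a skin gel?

Any single size would summarise a whole population, and a stable majority can conceal a transformed minority. Our nanoparticles correspond to the untouched complexes and the persistent curling. The minority is micron-sized needles, which can grow while the Z-average and polydispersity from dynamic light scattering (DLS) look fine. We would overrate stability.

The match is imperfect, because sparse needles probably settle or miss the diluted sample altogether. Reanalysing the signal can't be trusted to find them, so we need another instrument. Nor could the analogies tell you that the finest batch may be the most vulnerable, especially when warm, probably because tiny crystals dissolve and feed larger ones.

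Put microscopy before any ranking. Redisperse each fresh batch and examine it undiluted at 200× and 500×, rejecting any with needles longer than 2 µm. Store the others sealed for ten days at room temperature and 40 °C, and look again. Good zeta potential and easy redispersion excuse nothing. Choose only among needle-free batches, and confirm your choice in independent preparations and in the gel.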